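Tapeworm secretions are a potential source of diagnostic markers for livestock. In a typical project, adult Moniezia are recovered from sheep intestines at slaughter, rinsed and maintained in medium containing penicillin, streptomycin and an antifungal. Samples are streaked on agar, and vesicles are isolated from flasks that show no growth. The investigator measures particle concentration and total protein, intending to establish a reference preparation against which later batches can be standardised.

A preparation made this way may contain mycoplasma. These bacteria lack the wall that penicillin attacks, often tolerate streptomycin and are not controlled by antifungals. They seldom cloud medium or grow on routine agar, and they contain no lipopolysaccharide for an endotoxin assay to detect. Because they can pass 0.22 µm filters and accompany vesicles through purification, they may add an unknown amount to both particle and protein measurements. Control therefore belongs in the culture, chiefly in the first three steps below.

1. Supplement 0.9% saline with 10 µg/mL ciprofloxacin, the agent directed at mycoplasma, together with 200 U/mL penicillin, 200 µg/mL streptomycin and 1.25 µg/mL amphotericin B. Pass worms through seven fresh baths at 37 °C, the first four lasting 15 minutes each and the remainder an hour each.
2. Transfer them to serum-free RPMI containing 5 µg/mL ciprofloxacin, 100 U/mL penicillin, 100 µg/mL streptomycin and 0.625 µg/mL amphotericin B. Renew this complete medium daily.
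3. Examine each harvest by mycoplasma PCR or an enzymatic luminescence assay, as well as on agar. Reject any that fails either check. Label older, plated-only batches as having unknown status, and test their retained medium by PCR.
4. End collection before movement weakens or tissue degenerates, and establish that different days give comparable material before combining them.
5. Isolate vesicles by size exclusion or ultracentrifugation. The choice matters little, and neither reliably removes mycoplasma. Express counts as particles, since as many as about half may be non-vesicular.
6. Measure endotoxin and analyse vesicle-depleted fractions and processed worm-free medium. For any cell assay, add vesicle-only wells and calculate exposure as stock endotoxin concentration × added volume ÷ final well volume.

The regimen has narrow support, confined to Ascaris, and its effects on vesicles are unsettled. Before adopting it for Moniezia, run parallel cultures with and without ciprofloxacin and assess mycoplasma, motility and vesicle activity.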